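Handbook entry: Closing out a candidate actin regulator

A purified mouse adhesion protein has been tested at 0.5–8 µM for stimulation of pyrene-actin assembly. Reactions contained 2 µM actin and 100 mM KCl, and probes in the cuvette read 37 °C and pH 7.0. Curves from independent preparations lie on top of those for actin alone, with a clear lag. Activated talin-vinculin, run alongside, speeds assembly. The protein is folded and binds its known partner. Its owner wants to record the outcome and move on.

A negative result can mislead when salt has been raised to cellular levels while the reaction remains cool and alkaline. Charge screening then weakens binding without the help that warmth and lower pH give to actin assembly. Here the cuvette was already at 37 °C and pH 7.0, which suits a mouse cytoplasmic protein. That mismatch is absent, so analyze the curves as usual.

1. Inspect the baselines and plateaus. Similar plateaus make it unlikely that the candidate is disguising an effect by changing pyrene fluorescence.
2. Fit the steepest part of each trace using the same window width. A consistent window prevents differences in smoothing from appearing as differences in rate.
3. Divide each maximum slope by that of actin alone from the same session and buffer. This accounts for daily variation in spontaneous assembly, and a ratio of one means no stimulation.
4. Plot the ratios against candidate concentration, showing each preparation separately. Compare any trend with the scatter among actin-only repeats, because that scatter limits how small an effect you could detect.
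5. Compare lag times as well. A nucleator usually shortens the lag, and these traces have enough lag to reveal such a change.
6. File the talin-vinculin trace with the folding and binding checks. The former shows that the assay can detect stimulation, while the latter argue against a damaged preparation.
7. Record the result with its conditions: "The candidate did not detectably stimulate assembly of 2 µM actin at concentrations up to 8 µM in 100 mM KCl at 37 °C and pH 7.0." Name the construct, since the conclusion applies to the form tested.

Provided the fitted values bear out the overlapping curves, accept the negative and proceed to the next candidate. No further buffer search is needed.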